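In a closed dish, the stony seeds of Cordia boissieri germinate best with the hormone gibberellin alone. In watered soil, that treatment loses to one that adds acid etching and rooting hormone, possibly because irrigation washes gibberellin away before it can enter unetched seeds.

Fuels for protein synthesis in yeast extract can also change places. Creatine phosphate leads after the extract is desalted, while fructose bisphosphate can lead in unfiltered extract, which probably retains small molecules that it needs. In each case, the test environment helps to pick the winner.

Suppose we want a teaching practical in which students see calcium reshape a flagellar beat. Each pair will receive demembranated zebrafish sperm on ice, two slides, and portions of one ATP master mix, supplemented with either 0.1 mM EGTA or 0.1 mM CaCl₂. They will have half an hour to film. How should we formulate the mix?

The mix is a common environment for two treatments, like the dish or the extract, and may flatter one of them. If we tuned it for brisk movement in EGTA, students could find the calcium slide still and conclude that calcium simply switches flagella off.

The direction of the remedy is known from observation, and remains unexplained. Increasing ATP accelerates zebrafish flagella but reduces the share that reactivate, most severely in calcium, where 150–200 µM can stop them all. We therefore try 50, 100, 150 and 200 µM in both solutions, including 50 µM ADP for more uniform frequencies. The class receives whichever mix keeps the most cells beating steadily in calcium, probably the one with 50 µM ATP.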